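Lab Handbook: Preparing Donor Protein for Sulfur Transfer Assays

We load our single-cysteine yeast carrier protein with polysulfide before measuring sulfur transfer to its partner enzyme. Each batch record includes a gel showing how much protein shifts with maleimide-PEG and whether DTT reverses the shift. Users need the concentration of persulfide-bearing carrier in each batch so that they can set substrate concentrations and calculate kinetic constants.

Run an unlabeled portion of every batch before assigning it a donor concentration. Subunits joined by a sulfur bridge can separate during labeling and acquire DTT-removable PEG. A batch that looks fully loaded could thus be all dimer, and your constants would describe the wrong substrate.

1. Incubate 20 µM carrier at pH 8 for 15 minutes at 30 °C with 0.5 mM polysulfide. Make parallel samples with 1 mM DTT or 5 mM CuCl₂ as reduced and oxidized references. Include cysteine-free carrier to reveal labeling at other residues.
2. Divide each sample three ways. Keep one tube unlabeled, add 1–5 mM maleimide-PEG to another, and give the last maleimide-PEG and then excess DTT. These show the starting form, the labeling and its reversibility.
3. Load them side by side on non-reducing SDS-PAGE without boiling, since heat and reductant can destroy the linkages.
4. Calculate dimer/(dimer + monomer) from the unlabeled band intensities. Exclude this fraction from your estimate of free persulfide. Labeling yield cannot supply the correction, because cleaved dimers contribute to it.
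5. Compare the lanes. Existing monomer that gains removable PEG supports a persulfide or longer chain. Dimer that becomes PEGylated monomer suggests a cleaved bridge. Dimer that survives labeling but yields to DTT fits a disulfide, which is why a normal copper reference cannot clear the batch.
6. Obtain intact masses with and without iodoacetamide to count sulfurs. Allow 32 Da per sulfur and 57 Da per alkylation, or 89 Da for a trapped persulfide. Examine the dimer range, since MALDI can give monomer peaks from dimeric material.

If the unlabeled batch is monomeric, proceed normally. Mark older records lacking that lane as "DTT-reversible adduct, persulfide or labile bridge." The cleavage is inferred from qualitative gels of one repressor, so let these lanes decide whether our carrier shares it.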